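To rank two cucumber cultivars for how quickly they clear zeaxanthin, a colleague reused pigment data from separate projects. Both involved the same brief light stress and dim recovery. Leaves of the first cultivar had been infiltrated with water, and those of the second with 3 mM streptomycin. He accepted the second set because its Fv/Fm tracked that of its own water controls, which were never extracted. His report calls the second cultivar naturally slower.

A pigment recovery curve arises as zeaxanthin epoxidase turns zeaxanthin (Z) into antheraxanthin (A) and then violaxanthin (V). Fv/Fm reports photosystem II efficiency, and the two need not move together. Streptomycin can hold back epoxidation while fluorescence looks normal, even though the enzyme is encoded in the nucleus. Blocked photosystem II repair is a possible, unproven explanation. This ranking therefore confounds cultivar with treatment.

He should run both cultivars together, infiltrating dark-adapted leaves of each with water or 3 mM streptomycin for one hour. He should harvest before the stress, when it ends, and across four hours at 10–20 µmol photons m⁻² s⁻¹, reading Fv/Fm after five dark minutes and freezing the same tissue for HPLC. The quantity to compare is 100 × (Z + 0.5A)/(V + A + Z).

Only the water curves should decide the ranking. The drug could leave late values around ten percentage points higher, enough to mimic a cultivar difference. That estimate rests on little evidence, and comparing treatments within each cultivar will show whether it holds in cucumber.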